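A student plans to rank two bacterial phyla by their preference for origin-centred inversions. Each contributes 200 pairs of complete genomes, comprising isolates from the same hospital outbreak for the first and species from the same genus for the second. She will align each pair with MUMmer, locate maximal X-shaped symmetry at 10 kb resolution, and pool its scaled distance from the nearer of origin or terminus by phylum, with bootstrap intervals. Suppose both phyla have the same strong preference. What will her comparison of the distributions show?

An inversion centred on the replication origin moves genes to the opposite arm of the chromosome while preserving their distance from the origin. In a whole-genome dot plot, unchanged segments lie on one diagonal and inverted segments on the other. The X therefore records inversions accumulated since two genomes diverged, and its centre can be located only if some have occurred.

Species within a genus have usually been separated for millions of years, often long enough to build an X while remaining alignable. Isolates from one outbreak typically diverged months or a few years ago, so most pairs will be essentially collinear. The search will still return a maximum for those pairs, but its position will be set by repeats, small alignment differences or the way ties are broken.

Her comparison will therefore probably show a difference that does not exist in the underlying preference. The second phylum's distances should cluster near zero, while the first phylum's should be scattered or piled at artefactual positions, most likely making its preference look weaker. Bootstrapping will not help, because it resamples the same uninformative pairs and can put narrow intervals around the wrong answer.

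Since divergence is completely confounded with phylum, she cannot rank them from these data. She should choose pairs at comparable divergence in both phyla, require detectable inversions, and accept a symmetry centre only when it scores above a randomised baseline.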